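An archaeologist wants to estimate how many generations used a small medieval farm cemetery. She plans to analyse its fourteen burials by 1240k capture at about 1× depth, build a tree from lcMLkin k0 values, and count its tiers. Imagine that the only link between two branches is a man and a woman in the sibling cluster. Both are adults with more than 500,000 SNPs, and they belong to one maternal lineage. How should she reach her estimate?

Parents and children share DNA by descent continuously along the autosomes, whereas siblings have gaps totalling about a quarter of the genome.

**Why does that matter for her count?**

It lets her test the crucial link. With such data, lcMLkin occasionally groups a parent and child with siblings despite classifying other pairs properly. These two could be mother and son, which would shift one branch by a generation.

**How can she test it?**

She should impute individuals with at least 500,000 SNPs separately using GLIMPSE, run ancIBD, and plot the number of segments exceeding 12 cM against their summed length. Near-complete sharing in roughly one segment per chromosome indicates parenthood. For an equivocal or conflicting result, she adds mismatch rates in 1 Mb windows, compared with dependable pairs of both kinds at similar coverage. Parent-child profiles are flatter.

**What number should she report?**

If both checks favour mother and son, she tentatively redraws the tree and tests it against the other relatives. She reports the supported tree's tiers as a minimum number of generations or, if both trees remain credible, leaves the link unspecified and gives both counts.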